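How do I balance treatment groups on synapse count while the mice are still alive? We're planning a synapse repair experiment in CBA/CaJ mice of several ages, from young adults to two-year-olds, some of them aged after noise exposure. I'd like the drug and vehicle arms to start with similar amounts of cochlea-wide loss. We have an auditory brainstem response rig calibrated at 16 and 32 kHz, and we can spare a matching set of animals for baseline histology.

The obvious first move is to rank everyone by wave 1 amplitude at 80 dB SPL and deal them into arms. That gives you a workable ordering, but your matching depends on the quality of the baseline estimates, and in a colony like yours 60 dB SPL gives better ones. It takes about half a synapse per inner hair cell off the prediction error.

1. Record at 60 dB SPL at both frequencies, with 5 ms pips and 512 artifact-free sweeps.
2. In the histology animals, fit synapse count against wave 1 amplitude. Cover all your ages and exposure histories, and cross-validate by mouse.
3. Apply the fit to the animals entering the experiment, and average each mouse's predictions.
4. Within each age and exposure group, sort the mice by predicted count.

Predictions will still be off by around two synapses per inner hair cell, so there is little point in agonizing over near ties. Pair neighbors on the 60 dB ranking and randomly assign one of each pair to the drug.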